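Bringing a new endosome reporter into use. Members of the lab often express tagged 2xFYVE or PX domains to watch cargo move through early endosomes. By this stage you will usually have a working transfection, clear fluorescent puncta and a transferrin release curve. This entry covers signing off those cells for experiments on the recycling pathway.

1. Stain Rab11a and γ-tubulin after loading transferrin for 45 minutes. These reporters can act like Vps34 inhibitors, removing the pericentriolar compartment although release looks normal.
2. Look for a central, transferrin-containing Rab11a cluster in confocal stacks, since single planes can miss it.
3. Compare all brightness levels with untransfected, tag-only and non-binding controls, because dim cells can be affected too. Check each cell line, as the evidence comes from fibroblasts.
4. Approve only conditions that match the controls. Otherwise, stain EEA1 in fixed, probe-free cells, which leaves PI3P available during trafficking.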